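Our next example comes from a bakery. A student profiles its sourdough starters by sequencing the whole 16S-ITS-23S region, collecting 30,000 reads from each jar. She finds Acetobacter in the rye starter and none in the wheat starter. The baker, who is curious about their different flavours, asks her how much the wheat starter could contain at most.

Long amplicons can miss a genus that forms a tenth of the community, even while finding it in the next jar. Her ceiling is therefore three divided by the product of read count and relative recovery, and that recovery could be almost zero. She should quote no percentage yet. Have her run short-read 16S on the same DNA, with positives and blanks. Clear detection overturns the zero; otherwise, she quotes that assay's validated limit. Not every laboratory sees these losses, so test your own workflow on a known mixture.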